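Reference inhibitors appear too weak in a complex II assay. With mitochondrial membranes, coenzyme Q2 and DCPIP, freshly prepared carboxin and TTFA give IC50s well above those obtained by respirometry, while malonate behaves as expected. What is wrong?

The likeliest cause is competition from coenzyme Q2. Carboxin and TTFA bind at the ubiquinone site, so added Q2 can raise their IC50s relative to respirometry, which uses endogenous quinone. Malonate binds at the succinate site and is unaffected.

The curve shape helps separate the possibilities:

- If inhibition is complete but shifted, repeat the titration at about 10, 25 and 75 µM Q2. Rising IC50s support competition. If you keep this assay, use the lowest concentration that gives a reliable rate.
- If inhibition plateaus early, some DCPIP reduction is bypassing the quinone site. Omit any PMS, keep DCPIP near 50 µM, and measure rates without Q2 and with 1 µM atpenin A5. Fit only the atpenin-sensitive activity, and prepare fresh membranes if that fraction is small.
- If the shift persists at low Q2, BSA, detergent or excess membrane may be sequestering the inhibitors. Omit BSA, minimize detergent and halve the protein to see whether potency returns.

For potency measurements, omit Q2 and follow succinate:cytochrome c reductase, which uses endogenous quinone. Match uninhibited activity across samples, since it affects IC50, and block complex IV. Activate the membranes with succinate for 10 to 15 minutes with inhibitor present, then start with 50 µM oxidized cytochrome c and read the malonate-sensitive rate at 550 nm. This route includes complex III, so repeat with 20 mM glycerol-3-phosphate replacing succinate, if your membranes oxidize it. A much higher IC50 there places the effect at complex II.

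Exact agreement with respirometry isn't expected, so report IC50s with the assay used and the protein and any Q2 concentrations.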